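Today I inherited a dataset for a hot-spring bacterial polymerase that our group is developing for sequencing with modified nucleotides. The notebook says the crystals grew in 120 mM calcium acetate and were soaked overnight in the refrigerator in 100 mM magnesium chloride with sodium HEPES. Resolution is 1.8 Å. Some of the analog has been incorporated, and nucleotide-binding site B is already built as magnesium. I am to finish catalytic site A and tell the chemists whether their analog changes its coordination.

The natural first move is to add a second magnesium and blame any long bonds on the analog. But this crystal grew in concentrated calcium, which can still occupy something like three quarters of site A after a day of soaking. Does site B reassure me? It should not, since its metal may exchange with the nucleotide and leave A unchanged. Incorporation does not help either. It adds up all night, and I am modeling the ion present at freezing. I need to test a mixture first.

I will check the purification and cryoprotectant recipes for any cations beyond calcium, magnesium and sodium. Then I will enter calcium at 0.7 and magnesium at 0.3 as alternatives, allow their sum to reach no more than one, and keep their B-factors near those of the coordinating atoms. Site B and the reactant/product fractions will refine independently. Restarting from equal and reversed occupancies will tell me whether the answer is stable.

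Next I will count electrons. Calcium has 18 and the two light ions have 10, so a light ion would miss about six if my starting guess is right. That should show as positive difference density or an oddly low B-factor. I will also refine calcium alone and convert its occupancy p to a fraction using (18p − 10)/8, assuming a full site. A p of 0.87 would mean about 70% calcium, while 0.56 could mean none.

With loose restraints, I expect oxygen distances near 2.1 Å for magnesium, 2.3-2.5 Å for calcium or sodium, and something between for a mixture. Length alone cannot justify sodium. An anomalous map should help, especially with longer-wavelength data, though I can believe a negative only if sulfur or phosphorus peaks appear.

My starting ratio rests on sparse evidence from a different enzyme, so ours may have exchanged fully. Without excess scattering, I will accept a light ion. Otherwise I will give the chemists approximate occupancies and propose calcium-free crystals before we judge their analog.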